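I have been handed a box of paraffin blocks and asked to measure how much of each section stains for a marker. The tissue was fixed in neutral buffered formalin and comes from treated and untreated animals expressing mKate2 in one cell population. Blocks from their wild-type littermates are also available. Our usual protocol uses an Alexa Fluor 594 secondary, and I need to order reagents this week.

My instinct is that processing will have destroyed the reporter, but that is unsafe. mKate2 can keep fluorescing through fixation, embedding and dewaxing, with no antibody or retrieval needed to reveal it. Its excitation and emission peaks, near 588 and 633 nm, mean our Texas Red cube would collect it with the secondary. I should expect expressing cells to be counted as stain, perhaps multiplying the area if they are plentiful.

Before ordering, I will dewax and rehydrate one reporter section, mount it with DAPI alone, and photograph every channel I might use. A wild-type littermate given the same treatment will supply the comparison, with processing, exposure and display held constant. Filled cell bodies seen only in the reporter animal would point to mKate2.

I will probably choose Alexa Fluor 647, excited near 640 nm. At my final threshold, the unstained reporter section must give almost no area there. I will check antibody specificity on wild-type tissue.

The evidence for survival is only qualitative, so if we use heat retrieval, my controls will get it too.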